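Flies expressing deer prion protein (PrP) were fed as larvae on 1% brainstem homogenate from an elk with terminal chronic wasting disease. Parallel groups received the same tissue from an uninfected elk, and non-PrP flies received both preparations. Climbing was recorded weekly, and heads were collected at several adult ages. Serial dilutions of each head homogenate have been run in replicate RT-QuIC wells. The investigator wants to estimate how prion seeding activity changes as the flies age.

Begin with what puts signal in a well. Seeds in the head homogenate convert recombinant PrP into amyloid, which makes thioflavin T fluoresce. The assay therefore reports on exposure only if the flies accumulate detectable seeds. That premise fails after feeding infected blood, when heads can remain negative and samples must be judged by PrP-dependent climbing loss and survival. These larvae ate concentrated brain, which does produce seeding, so ordinary endpoint analysis applies.

Suppose the homogenate contains c detectable seeding units per head, and each well receives h head equivalents. If units are distributed randomly, their number per well is Poisson with mean ch. The probability of a positive well is then p = 1 − exp(−ch). Half the wells respond when h = ln(2)/c, and this amount contains one median seeding dose.

Score wells against a preset fluorescence threshold, fit c at each age, and report c/ln(2) median seeding doses per head. Check that the uninfected-brain groups remain negative. A titre that rises with age only in PrP flies indicates new seeding activity, since leftover inoculum alone cannot increase.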